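A feature thought unique to one population may turn up in others once it is used more widely. Whatever those others do is then attributed to the original.

For example, CD45 is used to remove white cells from blood samples when counting tumour cells. Some tumour cells bear it too, probably acquired from white-cell vesicles, and so are wrongly classed as blood cells and lost.

Likewise, the protein MPP8 is taken to reveal where the silencing complex HUSH binds DNA. Because it also binds without HUSH, its independent gains can be read as gains of a complex that is actually declining.

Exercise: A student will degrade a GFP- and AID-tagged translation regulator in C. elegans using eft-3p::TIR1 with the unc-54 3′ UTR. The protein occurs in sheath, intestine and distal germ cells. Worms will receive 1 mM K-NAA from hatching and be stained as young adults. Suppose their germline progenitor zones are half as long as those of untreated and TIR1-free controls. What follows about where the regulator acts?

Solution: Driver activity corresponds to CD45 or MPP8, the soma to the presumed owner, and germ cells to the unrecognised sharers. The resemblance is one of logic, not mechanism. If they lose the regulator, the student could announce a signal between tissues that doesn't exist.

The site remains unresolved, because eft-3p::TIR1 can strongly deplete germline targets under auxin. Weak TIR1 expression there is the probable reason. Results vary among laboratories, so the student must measure germ-cell GFP under this treatment, subtracting untagged background and comparing with tagged, TIR1-free animals.

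The student should then compare germline-only sun-1p with sheath lim-7p and intestinal ges-1p, making the same measurement for each. Short zones with sun-1p would show a germline role. Short zones with a somatic driver, while germline protein remains intact, would establish action from outside.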